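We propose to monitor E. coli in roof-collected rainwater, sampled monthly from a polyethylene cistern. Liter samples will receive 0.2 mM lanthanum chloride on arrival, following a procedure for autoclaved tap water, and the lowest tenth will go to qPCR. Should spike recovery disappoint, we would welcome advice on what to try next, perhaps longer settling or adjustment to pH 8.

This proposal carries a reaction into a different medium while specifying only the added reagent. If the original medium quietly supplied something else, extra time won't replace it.

Even fresh tap water can defeat lanthanum where autoclaved water works, probably through a shortage of alkalinity. Rainwater usually has little, so I suspect the same failure, which would make the cistern look cleaner than it is.

Try sodium bicarbonate first, at 20 mM (1.68 g per liter), before the lanthanum. In tap water it markedly improves capture, by an amount that depends on species, whereas pH adjustment from 7 to 9 doesn't. For rainwater this needs testing. Compare spiked, unautoclaved replicates at 0, 10 and 20 mM, measuring both phases. A rescue should lift the flocs' share from around 10% to above 60%. Otherwise, switch to membrane filtration.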